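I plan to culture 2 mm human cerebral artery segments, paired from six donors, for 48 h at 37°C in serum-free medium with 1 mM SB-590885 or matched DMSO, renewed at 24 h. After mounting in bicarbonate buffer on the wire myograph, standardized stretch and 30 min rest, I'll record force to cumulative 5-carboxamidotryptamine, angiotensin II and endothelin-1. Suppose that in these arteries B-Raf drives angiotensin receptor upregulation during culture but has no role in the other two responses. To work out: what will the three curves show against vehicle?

If your vehicle segments behaved well but the experiment still misled you, I would look first at the inhibitor concentration. You specify 1 mM SB-590885, roughly a hundred to a thousand times the usual tissue concentrations for this nanomolar B-Raf inhibitor. It is likely to precipitate in serum-free medium, and whatever dissolves cannot be assumed selective. Matched DMSO controls for neither problem, and the solvent itself would reach 2% even from a 50 mM stock.

Two days of that exposure could readily impair smooth muscle viability or contraction, which 30 minutes of rest would not reverse. At 1 µM, general toxicity would be much less likely. Normalising to potassium contraction could conceal the damage, so compare absolute forces too.

As written, I expect all three curves to be depressed, possibly nearly flat, with no interpretable angiotensin selectivity. Check whether 1 mM is a slip for 1 µM, use about 1 µM with DMSO at or below 0.1%, and confirm preserved high-potassium contraction. Under those conditions, your hypothesis predicts a lower angiotensin II maximum, with the 5-carboxamidotryptamine and endothelin-1 curves overlapping vehicle.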